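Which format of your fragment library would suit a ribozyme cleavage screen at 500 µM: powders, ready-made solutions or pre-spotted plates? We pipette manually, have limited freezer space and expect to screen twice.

I'd choose pre-spotted plates, with one single-use set per screen. You just add reagents, which saves hundreds of tiny manual transfers and leaves no stocks to store. For 500 µM in 20 µL, specify 10 nmol per well, plus control wells with matching DMSO. Add buffer first and shake well to dissolve the fragments.

Ready-made solutions are better if your assay volume may change or you want to retest hits immediately. Ask for 50 to 100 mM stocks, which keep DMSO at 1% or less. Before ordering either format, titrate DMSO with your exact substrate and buffer, since tolerance can change with them.

Powders mean too much weighing and dissolving for two screens, so buy those only to confirm hits or if you need another solvent.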